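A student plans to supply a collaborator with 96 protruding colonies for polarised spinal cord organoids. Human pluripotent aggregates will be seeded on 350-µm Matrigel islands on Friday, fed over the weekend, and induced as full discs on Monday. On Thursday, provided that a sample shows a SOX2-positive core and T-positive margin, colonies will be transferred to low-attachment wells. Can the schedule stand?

The decision to proceed depends on one property, while the product is defined by another that takes more to achieve. Wherever this is so, the easier property can survive conditions that defeat the harder one. Long-stored algae, for instance, may give a healthy-looking fluorescence reading when they no longer carry out measurable photosynthetic electron transport.

The student's stain shows that cell identities are in the right places. Building a protrusion appears to require an appropriate distribution of forces too, about which the stain is silent. It could therefore overstate the yield and send the collaborator a plate of wrongly shaped colonies.

Monday's full discs make this likely. Confluent islands mostly turn into domes, usually with the proper SOX2 core and T margin, although the evidence comes mainly from one cell line. The student should seed on a day that allows feeding the next morning and inspection that afternoon. Induction should start when most islands are at least about half occupied and still show bare Matrigel; full islands call for reseeding more sparsely. After three days of 10 µM SB431542 and 3 µM CHIR99021, changed daily, transfer should depend on side views confirming localised protrusions.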